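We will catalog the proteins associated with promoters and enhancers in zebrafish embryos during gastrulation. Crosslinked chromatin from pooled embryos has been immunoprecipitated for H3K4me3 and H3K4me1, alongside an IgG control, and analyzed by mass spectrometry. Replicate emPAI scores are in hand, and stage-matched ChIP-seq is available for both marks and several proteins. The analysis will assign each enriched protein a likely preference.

A histone-mark pulldown reflects all the chromatin a protein occupies, regardless of how its peaks are annotated. Polycomb proteins spread around weakly active promoters where both marks can be similarly low, so choosing the higher score may falsely place PRC2 at enhancers. We will therefore report H3K4me3/H3K4me1 with each provisional call, flag all PRC1 and PRC2 orthologs as unreliable regardless of direction or replicate agreement, and label other near ties ambiguous. Because this expectation comes from mouse stem cells, we will check both marks by ChIP-seq across entire bound domains and their flanks.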